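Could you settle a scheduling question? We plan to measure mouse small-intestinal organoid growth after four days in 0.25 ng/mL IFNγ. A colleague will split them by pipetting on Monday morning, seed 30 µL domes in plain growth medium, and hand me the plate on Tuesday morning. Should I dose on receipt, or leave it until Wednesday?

Whenever treatment follows rough handling, I ask whether the cells are still injured, since damage can pass for poor growth. Muscle precursors transfected just after detachment, for instance, make few fibres, possibly because detachment and concentrated reagent stress them.

In organoids like yours, even 0.25 ng/mL IFNγ lowers establishment when added within minutes of fragmentation. But that requires fresh injury, and the loss disappears after 90 minutes in cytokine-free medium. Your plate will have had a full day.

Go ahead on Tuesday, as another night is unnecessary. Refresh the cytokine after two days and withdraw it after four, as planned, since five can deplete stem cells.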